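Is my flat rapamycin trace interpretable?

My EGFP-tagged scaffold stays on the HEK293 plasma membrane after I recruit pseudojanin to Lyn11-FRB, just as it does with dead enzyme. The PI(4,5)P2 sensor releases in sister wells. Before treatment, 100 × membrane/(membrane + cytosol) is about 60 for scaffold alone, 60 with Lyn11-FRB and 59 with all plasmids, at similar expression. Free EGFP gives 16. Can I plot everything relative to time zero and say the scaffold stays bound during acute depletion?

Yes, you can. That kind of plot misleads when Lyn11-FRB has already pushed a protein off the membrane, because the dead control shares the lowered starting point and normalization hides it. Your scaffold scores essentially the same with or without the anchor, and far above free EGFP, so there was plenty available to release. Divide each trace by its pretreatment value, compare active with dead enzyme, and show the sensor response alongside. You can conclude that scaffold already at the membrane is retained over minutes of PI(4,5)P2 depletion.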